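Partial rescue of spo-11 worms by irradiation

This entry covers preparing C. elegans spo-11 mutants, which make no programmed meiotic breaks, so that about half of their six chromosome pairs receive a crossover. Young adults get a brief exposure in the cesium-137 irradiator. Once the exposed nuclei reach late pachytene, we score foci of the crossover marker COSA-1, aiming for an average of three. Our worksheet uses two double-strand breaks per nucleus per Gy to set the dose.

Break yields mislead when the target is a RAD-51 count. One hour after irradiation, wild-type mid-pachytene nuclei gain only about 0.7 RAD-51 foci per Gy, a third of the prediction, though labs differ and anyone using that figure should check it. Here the readout is a crossover marker at low dose, the very kind of measurement from which the standard yield was inferred. Use the worksheet as usual.

1. Aim for about four breaks per nucleus. Scattered randomly over six pairs, these reach a fraction of 1 − exp(−4/6), or about half.
2. Divide four breaks by two per Gy to obtain 2 Gy. No correction is needed, because RAD-51 counts play no part in this target.
3. Calculate the exposure time from the current dose rate, because the source slowly decays.
4. Include unirradiated siblings, because they establish the background COSA-1 count.
5. Score late pachytene nuclei and confirm that the mean is near three before using the batch, because this catches errors in exposure or timing.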